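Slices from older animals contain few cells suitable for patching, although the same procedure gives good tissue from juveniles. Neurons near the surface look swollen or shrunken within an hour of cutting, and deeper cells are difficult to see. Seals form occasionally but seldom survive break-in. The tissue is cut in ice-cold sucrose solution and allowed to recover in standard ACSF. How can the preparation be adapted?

Switch to NMDG protective recovery, which limits the sodium entry and swelling that damage adult neurons as they rewarm. The usual solution contains, in mM, 92 NMDG, 2.5 KCl, 1.25 monosodium phosphate, 30 sodium bicarbonate, 20 HEPES, 25 glucose, 2 thiourea, 5 sodium ascorbate, 3 sodium pyruvate, 0.5 calcium chloride and 10 magnesium sulphate. Make it fresh, titrate to pH 7.3 to 7.4 with HCl before adding the divalents, and aim for 300 to 310 mOsm.

Under deep anaesthesia, perfuse transcardially with this solution, chilled and carbogenated. Remove the brain within a minute and cut slowly in the same solution at 250 to 300 µm, using a new blade with minimal vertical vibration.

Recover the slices in NMDG solution at 32 to 34 °C for 10 to 12 minutes. Use a timer, because longer exposure impairs function. Then hold them for an hour at room temperature in the same recipe, with NaCl replacing NMDG and 2 mM each of calcium and magnesium.

Patch smooth cells 30 to 60 µm deep, using 250 µm slices if myelin obscures them. If cells look healthy but seal poorly, reintroduce sodium gradually during warm recovery, following the age-specific schedules in Ting and colleagues' 2018 protocol. On the first day, recover half the slices in standard ACSF so you can judge the improvement within one animal.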